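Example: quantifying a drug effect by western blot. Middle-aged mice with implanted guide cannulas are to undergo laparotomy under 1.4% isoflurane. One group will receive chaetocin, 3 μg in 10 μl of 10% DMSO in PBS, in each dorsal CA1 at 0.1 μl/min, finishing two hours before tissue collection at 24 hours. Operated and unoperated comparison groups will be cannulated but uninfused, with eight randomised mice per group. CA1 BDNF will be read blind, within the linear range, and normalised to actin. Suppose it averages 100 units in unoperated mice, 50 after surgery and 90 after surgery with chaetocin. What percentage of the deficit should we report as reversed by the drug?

The arithmetic gives (90 − 50)/(100 − 50), or 80%, but assigning that to chaetocin assumes that the infusion itself leaves BDNF alone.

Local microinfusion relies on the volume being small relative to the target, so that tissue accommodates it with little disturbance. In mouse hippocampus that usually means about 0.2 to 1 μl. Your 10 μl per side is a volume better suited to a rat ventricle. It is roughly half the volume of an entire mouse hippocampus and several times that of dorsal CA1. The slow rate limits pressure, but still means 100 minutes of flushing, with likely swelling, reflux and spread well beyond the target.

The DMSO would worry me little in a small injection, but here it amounts to 1 μl of neat solvent per side, passing through the very tissue you will blot. BDNF responds strongly to injury and depolarisation, and the infusion starts nearly four hours before collection, long enough for protein to change. Damage could also lower BDNF or alter actin. These effects could plausibly rival your 40-unit difference, and cannulated but uninfused mice control for none of them.

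You therefore can't report a percentage reversed by the drug. You can say only that the infused group recovered 80% of the deficit, with drug and delivery confounded. Repeat with about 0.5 μl per side at a soluble dose, include operated mice given identically timed vehicle, and check CA1 histology. The drug's share is then the chaetocin-minus-vehicle difference divided by the deficit, ideally measured between vehicle-infused unoperated and operated groups.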